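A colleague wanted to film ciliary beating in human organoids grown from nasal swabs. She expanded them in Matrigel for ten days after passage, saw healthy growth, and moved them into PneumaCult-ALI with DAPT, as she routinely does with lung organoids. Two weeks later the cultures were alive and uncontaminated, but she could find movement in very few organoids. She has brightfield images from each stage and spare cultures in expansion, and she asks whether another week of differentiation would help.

Before extending the treatment, she should look for lumens in her images. Lung organoids stay hollow as they expand, but most nasal organoids remain solid or develop only a small, late cavity. In Matrigel, the ciliated surface normally faces inward, so a solid organoid probably has no room for cilia, however well it grows. The main correction is to open the lumens before differentiation.

For the repeat, she should again expand for about ten days after passage, then photograph the cultures and call that day 0. She should replace the expansion medium with Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. All growth factors and inhibitors, including DAPT, stay out. This medium is refreshed on day 2.

On day 4, she should confirm that more organoids are hollow and that their lumens are larger. She can then switch to complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT, and feed every other day. Dense, motile cilia can appear 6–10 days later.

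On days 10–14, she should inspect the luminal edges at about 400× and score the fraction of all organoids that beat, because filming only the best would hide a failure. Mature cultures last roughly two weeks, so she should fix a recording day early in that window. Acetylated tubulin staining, or a rise in FOXJ1 and SNTN over expanding organoids, will confirm differentiation.

Support for the pretreatment is qualitative, results in other laboratories are mixed, and its effect on beat frequency is unmeasured. She should therefore switch a few matched wells directly and compare the beating fractions. If a donor's organoids stay solid, she can add several pretreatment lengths to that comparison, bearing in mind that lengths other than four days are unvalidated.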